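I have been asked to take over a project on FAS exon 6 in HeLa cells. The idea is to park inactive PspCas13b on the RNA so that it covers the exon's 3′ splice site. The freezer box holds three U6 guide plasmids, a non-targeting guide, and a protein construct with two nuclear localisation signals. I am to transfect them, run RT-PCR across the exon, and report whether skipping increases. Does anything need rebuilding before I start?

Inactive Cas13b used as a physical block makes me check where the guide will end up. U6 guides stay mostly in the nucleus. That causes trouble when the job is in the cytoplasm, such as covering a start codon or a miRNA site, and an export signal on the protein does not solve it. For those jobs I would switch to a modified U1 cassette to get capped, exported guides.

My target, though, is a splice site on pre-mRNA, and splicing happens in the nucleus. The protein is directed there too. Guide, protein and target will already share a compartment, and exporting the guide would only take it away from its work.

So I will keep the U6 plasmids and the nuclear protein. I will transfect each guide alongside the non-targeting control in three independent experiments, amplify from the flanking exons, and calculate skipped product as a fraction of skipped plus included product. If skipping does not rise, I will check transfection efficiency and protein expression, then try shifting the spacers around the splice site.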